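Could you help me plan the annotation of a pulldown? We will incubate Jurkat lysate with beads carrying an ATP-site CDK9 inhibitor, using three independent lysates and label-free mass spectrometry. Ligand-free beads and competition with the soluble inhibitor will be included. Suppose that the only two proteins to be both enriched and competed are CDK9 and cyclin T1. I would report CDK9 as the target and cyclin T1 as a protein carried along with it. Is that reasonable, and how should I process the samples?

Yes, that is the right reading. Calling a protein a passenger is risky when it has its own pocket for the ligand. That problem arises when BRD2, BRD3 and BRD4 appear together on kinase-inhibitor beads. LY294002, for example, binds the first bromodomain of BRD4, so that trio is treated as putative direct binders pending separate competition with a BET inhibitor and MgATP. Your second protein, however, is cyclin T1. It is a stable subunit of the CDK9 complex, with neither a bromodomain nor an ATP pocket, and stable partners do travel with their kinases.

Proceed as you planned.

1. Prepare each lysate cold in a mild, nondenaturing buffer with protease inhibitors, so that the complex stays intact, and clear it by centrifugation.

2. Divide each lysate into three portions with equal protein. Preincubate one with excess soluble inhibitor and the other two with the same volume of vehicle.

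3. Add inhibitor beads to the competed portion and to one vehicle portion. Add an equal volume of ligand-free beads to the remaining portion.

4. Incubate and wash all the samples identically, then elute, digest and quantify the proteins.

5. For each protein, compare inhibitor beads with ligand-free beads to measure enrichment. Compare the competed sample with the vehicle sample to measure specificity.

6. Confirm that CDK9 and cyclin T1 rise together above background and fall together under competition across the three lysates.

Their joint loss shows that capture is specific. The assignment of roles comes from what is already established about the pair: CDK9 supplies the ATP site, and cyclin T1 binds CDK9. A JQ1 arm would add nothing to that assignment. Report CDK9 as the target and cyclin T1 as its co-purifying subunit.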